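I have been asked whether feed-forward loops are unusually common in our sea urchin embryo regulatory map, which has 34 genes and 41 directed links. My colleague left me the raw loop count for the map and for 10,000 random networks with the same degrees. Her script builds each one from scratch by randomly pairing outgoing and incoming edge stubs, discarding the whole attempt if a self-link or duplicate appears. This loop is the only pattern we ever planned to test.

Fresh stub pairing with complete rejection gives independent, uniform draws. Had she made each network by switching edges in the previous one, even 10,000 could be so alike that significance would swing between reruns, and I would need several separate chains. Her networks inherit nothing from one another, so this batch is enough. She also recorded counts, which is what our question concerns.

I will go ahead as usual, find the number b of random networks with at least as many loops as ours, and report p = (b + 1)/10,001 alongside the fold enrichment.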